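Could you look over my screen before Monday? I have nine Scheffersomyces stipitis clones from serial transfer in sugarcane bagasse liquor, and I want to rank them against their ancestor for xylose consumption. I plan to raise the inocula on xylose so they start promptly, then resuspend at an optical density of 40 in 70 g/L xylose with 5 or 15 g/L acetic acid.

Add a glucose-grown inoculum for every clone and the ancestor, keeping the medium otherwise identical. The prompt start you want bypasses xylose induction under acid stress, which may be the very thing your transfers improved.

Collect both sets while sugar remains, wash, and measure consumption per unit biomass from the moment of resuspension. Rank each set against its own ancestor control. The order may flip, although support for this is narrow, so compare your lists before pooling. Where they differ, follow the glucose-grown list if your process consumes glucose first.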